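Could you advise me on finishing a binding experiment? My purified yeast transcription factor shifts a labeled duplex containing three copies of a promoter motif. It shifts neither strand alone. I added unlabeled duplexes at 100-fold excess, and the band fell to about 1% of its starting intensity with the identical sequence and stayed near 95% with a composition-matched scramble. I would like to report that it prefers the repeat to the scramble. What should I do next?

A shifted band fades when competitor draws protein away from the probe, through either affinity or sheer abundance. That makes a gel ambiguous when both competitors erase the band, particularly if one strand remains untested. Your scramble left the band almost intact, and you have already checked both strands, so the standard reading holds. Replicate the gel, quantify each band against the lane without competitor, and show the single-strand lanes alongside. Then report that the protein prefers the repeat duplex to its scramble in vitro.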